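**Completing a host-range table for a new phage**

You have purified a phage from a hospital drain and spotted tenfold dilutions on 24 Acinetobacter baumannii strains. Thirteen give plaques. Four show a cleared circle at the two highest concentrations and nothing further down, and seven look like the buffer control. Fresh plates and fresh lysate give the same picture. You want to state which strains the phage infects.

**Diagnosis:** Eleven strains remain undecided. Clearing can happen with or without replication, and a strain unaffected on agar can still be a host in broth. More plates repeat the same bias. Capsule production differs between the two conditions, although this is not a proven explanation.

**Remedy:**

1. Choose an indicator that gives sharp, countable plaques. It need not be the propagation host, and a capsule-deficient mutant may work well. A negative titration means nothing without a working indicator.
2. Dilute an overnight culture of each undecided strain 1:100 into three tubes of 6 ml LB. Add phage to about 10^4 PFU/ml.
3. Prepare a known host with phage to confirm activity, phage without cells to measure carryover, and each strain without phage to reveal prophages or inhibitors.
4. Shake at 37°C for three days, moving 60 µl into 6 ml fresh LB after days one and two.
5. Sample before each transfer and at the end. Filter, or use chloroform if the phage tolerates it, and titre on the indicator.

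**Interpretation:** Carryover after k transfers is at most the starting titre divided by 100^k. Here it ends near 1 PFU/ml, below the 200 PFU/ml limit of a 5 µl spot. Write "replicates in liquid" if titres stay detectable and well above carryover, with clean controls. Write "no infection detected" if the phage vanishes while thriving on the known host. A late rise, or one confined to a single tube, could be a phage mutant and needs repeating from the original stock.

Report agar and broth in separate columns. How often they disagree is poorly established, so work out the fraction for your own phage.

**If treatment is the goal:** Also compare OD600 with and without phage at a multiplicity of infection of 1. Inspect for aggregates and use only readings before clumping, roughly the first ten hours. Unchanged growth does not exclude infection, and replication does not establish therapeutic value.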